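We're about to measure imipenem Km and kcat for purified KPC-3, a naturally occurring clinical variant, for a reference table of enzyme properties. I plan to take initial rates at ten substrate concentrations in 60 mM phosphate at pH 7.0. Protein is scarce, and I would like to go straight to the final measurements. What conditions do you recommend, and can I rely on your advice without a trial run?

Only partly. For KPC-2, you can rely on phosphate inhibiting competitively at pH 7 (apparent Ki about 7 mM) and raising the imipenem Km. Dilute HEPES with salt is the sound starting point for that enzyme, although concentrated HEPES raises Km too. Whether this carries over to KPC-3 isn't established, so that needs a trial. Spend some protein on replicated curves spanning 10 to 100 mM of each buffer, with pH matched and ionic strength balanced by NaCl. Start with 10 mM HEPES and 150 mM NaCl, and finalize conditions after seeing whether the constants drift.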